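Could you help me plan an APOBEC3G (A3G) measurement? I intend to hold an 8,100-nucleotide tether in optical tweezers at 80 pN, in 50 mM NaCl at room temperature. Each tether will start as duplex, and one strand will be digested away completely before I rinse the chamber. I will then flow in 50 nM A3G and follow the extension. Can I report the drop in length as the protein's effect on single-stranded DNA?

Yes, you can read the drop directly. The case to worry about is a duplex that has only been melted by force, so that its complementary strand is still attached. At your force and salt, A3G shortens that substrate about ten times more than it shortens a lone strand. Your digestion leaves no second strand, so that excess cannot arise.

I would run the experiment as you describe. Clamp the tether at 80 pN in protein-free buffer and record a steady baseline. Bring in 50 nM A3G, which is close to saturating, in the same buffer. Keep recording until the extension levels off, and fit the approach with one exponential, which is how wild-type A3G behaves on a single strand at this force.

Subtract the final extension from the baseline and divide by 8,100 to get the shortening per nucleotide. Quote the force alongside it, because the effect is about four times larger at 10 pN. Then report the value as A3G-induced shortening of single-stranded DNA at 80 pN.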